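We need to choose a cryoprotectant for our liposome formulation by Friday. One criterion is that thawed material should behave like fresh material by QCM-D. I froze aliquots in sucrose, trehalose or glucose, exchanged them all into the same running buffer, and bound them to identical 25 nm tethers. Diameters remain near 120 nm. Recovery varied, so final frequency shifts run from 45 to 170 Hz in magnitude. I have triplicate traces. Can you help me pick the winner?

Base the choice on how closely each candidate matches the fresh sample's coefficient a in ΔD = a|Δf|^0.85. Ranking by ΔD/|Δf| would partly rank recovery. On tethers, frequency follows the amount bound while dissipation follows approximately its 0.85 power, so your range of loading could separate identical liposomes by around 20%. Straight-line intercepts retain most of that bias, since the ratio has no measurable low-coverage plateau.

Start by putting all traces on the same overtone and normalization, zeroed just ahead of binding. Keep the stretch from clear signal to saturation and bin it by |Δf|. Inspect the slope of log ΔD versus log |Δf| in every run. Provided all are compatible with 0.85, obtain a as the geometric mean of ΔD/|Δf|^0.85. Repeat below 45 Hz, where all samples overlap, to confirm the values hold. Should the exponents differ, use ΔD at a common shift, such as 35 Hz.

Prefer the sugar closest to fresh, treating gaps within replicate scatter as ties. Because a is only an empirical index, check cargo retention before committing.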